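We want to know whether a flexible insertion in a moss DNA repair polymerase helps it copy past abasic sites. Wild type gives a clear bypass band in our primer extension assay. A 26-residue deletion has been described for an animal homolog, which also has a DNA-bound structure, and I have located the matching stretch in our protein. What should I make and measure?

Most people would copy that deletion and check that it still binds DNA and extends an undamaged duplex. Yet a mutant missing one primer-positioning residue at the loop's hinge could pass both checks and fail at the lesion, making the entire insertion look necessary.

Map both endpoints onto the homolog's structure and mark nearby DNA contacts. Make your main deletion inside the disordered, variable interior, retaining those contacts. Pair the 26-residue deletion with a version restoring only the suspect boundary residue, or trim the deletion from each end separately if there is no obvious suspect. Also mutate each suspect to alanine in the intact polymerase.

Titrate all the proteins across a thousandfold range and compare how much gives equal bypass. If the interior deletion and add-back behave like wild type while the point mutant struggles, the hinge explains the defect, and the body is dispensable on this substrate. If a folded mutant with both hinges retained still struggles, the body probably contributes, and its conserved residues should be tested in combination.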